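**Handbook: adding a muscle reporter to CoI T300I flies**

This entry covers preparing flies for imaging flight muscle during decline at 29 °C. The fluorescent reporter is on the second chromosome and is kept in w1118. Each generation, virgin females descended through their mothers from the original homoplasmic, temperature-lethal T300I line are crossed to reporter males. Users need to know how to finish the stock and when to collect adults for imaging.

Remaking T300I in another maternal lineage can abolish lethality, which requires mitochondrial CoIII leucine 109 instead of the common proline. Here every mother descends from the original mutant, so its whole mtDNA is retained and no donor search is needed.

1. Continue the crosses at the permissive temperature, because w1118 fathers supply the reporter without contributing mtDNA.
2. Backcross the control line equally, so that nuclear backgrounds match.
3. Shift adults to 29 °C and image during the first few days, because mutants should die within five.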